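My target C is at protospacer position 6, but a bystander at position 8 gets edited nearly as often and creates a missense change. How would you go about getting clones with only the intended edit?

I'd switch to a narrower-window editor, check the bulk population, and only then clone. YE1-BE4max is my first choice because it favors roughly positions 5 to 7, so it should keep much of your C6 editing while reducing C8.

First, though, look at individual reads in your existing amplicon data, since the two edits often occur together. If 20% of alleles carry only C6, about 4% of diploid clones would be clean homozygotes, assuming independence, and screening 100 to 200 clones could be enough. At a few percent, change the reagents.

Depending on the sequence, other options may beat YE1:

- If your target follows a T and the bystander doesn't, use eA3A, which strongly prefers that context.
- If you can shift the guide to put the target at 7 and the bystander at 9, try that, using an NG or SpRY variant if needed.
- If neither separates them, use prime editing, which avoids deaminase bystanders but usually requires testing several pegRNAs.

Compare two or three combinations by amplicon sequencing after three to five days, and sort single cells from the one with the most C6-only alleles. Screen by Sanger, then confirm by deep sequencing and check that apparent homozygotes aren't hiding a deletion. Keep two or three independent clones, plus an unedited sibling as a control.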